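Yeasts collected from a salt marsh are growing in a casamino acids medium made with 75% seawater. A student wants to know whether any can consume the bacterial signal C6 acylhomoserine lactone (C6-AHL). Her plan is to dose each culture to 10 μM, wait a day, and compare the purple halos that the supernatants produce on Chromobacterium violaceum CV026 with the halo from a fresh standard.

Consider what a halo requires. The signal must survive the yeast, survive the liquid, and then be detected. As a rough model, write:

Detected signal = starting signal × Y × M.

Here Y is the fraction spared by the yeast, and M is the fraction that the liquid leaves intact and detectable. Comparing against a fresh standard assumes that M equals one. Yet seawater casamino acids medium, like seawater R2A, can eliminate the halo without cells. With M near zero, every Y gives a blank well, and no correction can recover it.

The student therefore needs a different liquid for the incubation. She should grow the yeasts as before, pellet 0.5 mL, wash, and resuspend in 0.5 mL of phosphate-buffered saline containing 10 μM C6-AHL. After overnight shaking at 30°C, she should check that the pH is below 7.5 and assay the supernatants.

Identically incubated cell-free buffer with AHL has Y equal to one. If its halo is strong, M is adequate, and smaller halos implicate the yeasts. Boiled-cell tests and mass spectrometry then help distinguish breakdown from adsorption or reporter inhibition.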